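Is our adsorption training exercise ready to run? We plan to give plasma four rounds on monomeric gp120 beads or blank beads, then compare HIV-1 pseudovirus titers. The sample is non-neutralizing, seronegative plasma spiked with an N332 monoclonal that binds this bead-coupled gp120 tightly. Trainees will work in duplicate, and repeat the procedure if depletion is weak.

Using a subunit as bait can miss antibodies that depend on the assembled protein. That may be why some N332-dependent patient plasmas deplete poorly, although glycan differences are also possible. Labs vary in seeing this, so unknown plasmas need checking with single and double glycan knockouts across several strains.

The problem requires a neutralizing antibody that binds the bait poorly, however, and your only neutralizer binds it tightly. Weak depletion would indeed point to a procedural fault.

Go ahead as written. Have trainees divide the blank-bead ID50 by the gp120-bead ID50, expect a ratio well above two, and repeat any run that falls short.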